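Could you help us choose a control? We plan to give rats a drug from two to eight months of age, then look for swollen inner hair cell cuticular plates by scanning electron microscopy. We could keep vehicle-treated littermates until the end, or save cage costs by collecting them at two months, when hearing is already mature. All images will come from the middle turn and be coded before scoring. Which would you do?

Scorer bias is the usual objection to judging by eye, but your coding covers that. What concerns me is that a contour will stand in for a diagnosis. Anything else that makes the same contour gets added to the count. In bone grafts grown from cells in gel, round holes are readily taken for fat cells, yet some contain no fat and are probably leftover gel.

Your equivalent of the hole is a bulge, and its other source could be six months of ordinary life. With young controls, you could report toxicity for a harmless drug. In wild-type FVB/NJ mice, the plate can grow larger and form a small knob by about four months, looking much like pathological swelling from above. Mature, good hearing thus does not guarantee a fixed surface. The cause is unknown and the evidence is from one colony, so rats may or may not do likewise.

Keep the littermates to eight months and derive your criteria from them. Measure apical area and note knobs separately, at one viewing angle. Reserve some cochleas from both groups for transmission electron microscopy of radial sections. If rats resemble mice, normal plates should be evenly dense even where they overhang, while damaged ones may be interrupted or pushed to the cell border.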